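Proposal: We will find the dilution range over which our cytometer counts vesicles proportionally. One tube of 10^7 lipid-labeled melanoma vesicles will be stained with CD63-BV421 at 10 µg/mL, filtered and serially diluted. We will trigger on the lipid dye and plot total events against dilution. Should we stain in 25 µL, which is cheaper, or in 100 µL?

Review: Shrinking a labeling reaction makes me pause, since an apparent surplus of reagent doesn't guarantee that every target gets marked. With these vesicles, 25 µL gives only about a quarter of the CD63-positive percentage seen in 100 µL, for unknown reasons, and doubling the antibody may not repair it.

That may well happen in your tube. To mislead you, however, it would have to enter the quantity you plot. Your events are detected by their lipid dye, so a vesicle is counted whether or not the antibody has marked it. Every dilution also comes from the same stained stock.

Use 25 µL, which takes 250 ng of antibody instead of 1,000 ng. Run the series as proposed, and choose a range where counts fall in proportion to dilution and aborted events stay below 5%.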